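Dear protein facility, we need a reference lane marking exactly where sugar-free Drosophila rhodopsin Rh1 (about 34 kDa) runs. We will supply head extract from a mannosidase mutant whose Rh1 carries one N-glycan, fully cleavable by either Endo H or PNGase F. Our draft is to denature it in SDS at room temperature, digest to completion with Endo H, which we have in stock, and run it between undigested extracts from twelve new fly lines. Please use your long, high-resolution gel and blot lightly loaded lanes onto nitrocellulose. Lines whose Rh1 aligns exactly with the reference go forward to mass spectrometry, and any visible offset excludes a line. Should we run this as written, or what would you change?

Because any visible offset will exclude a line, the reference has to match sugar-free Rh1 as closely as possible, so it helps to look at what each enzyme leaves behind. Endo H cuts between the two N-acetylglucosamine residues at the base of the glycan. Even after complete digestion, one sugar of about 203 Da stays on the protein. PNGase F removes the whole glycan and converts the asparagine to aspartate, adding only about 1 Da.

That leftover sugar is roughly 0.6% of Rh1's mass, which an ordinary small gel would hide. A long gel with thin, lightly loaded bands could turn it into a shift of a few tenths of a millimetre, perhaps more, since sugars bind SDS poorly. Truly sugar-free Rh1 would then run just below your reference and be rejected, while Rh1 retaining one sugar would pass. Mass spectrometry cannot rescue lines you have already discarded.

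The other steps hold up well. Denaturing at room temperature is sensible because rhodopsin aggregates when boiled, and nitrocellulose will not alter relative band positions. Some insect glycans resist PNGase F, but you know yours is cleavable. SDS does inhibit that enzyme, which is why its standard reaction includes a nonionic detergent. This detergent can affect migration, so neighbouring lanes should contain it too. The new aspartate could also nudge mobility, but the product is chemically much closer to what you want.

Digest the reference to completion with PNGase F instead of Endo H, adding the usual NP-40 after room-temperature denaturation. Bring all twelve test extracts to the same final buffer and detergent composition, and keep the rest as written. I am certain Endo H leaves a sugar. A visible shift is only a risk, but it could exclude exactly the lines you want.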